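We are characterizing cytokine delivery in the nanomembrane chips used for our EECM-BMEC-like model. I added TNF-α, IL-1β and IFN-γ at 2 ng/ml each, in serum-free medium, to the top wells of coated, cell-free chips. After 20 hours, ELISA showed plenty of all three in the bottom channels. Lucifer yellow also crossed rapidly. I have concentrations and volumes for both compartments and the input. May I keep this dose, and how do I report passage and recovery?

These readings arise because dissolved molecules diffuse through the coating and membrane pores toward the compartment with the lower concentration. Rapid dye passage would need a closer look if the chips carried serum-free EECM-BMEC-like monolayers, since this mixture can cause cell loss overnight at just 50 to 100 pg/ml each. Your chips contain no cells to injure. Ready passage is expected, and 2 ng/ml is fine provided your diluted samples fall within the ELISA standard curves.

For each cytokine, multiply concentration by volume to obtain the mass in each compartment. Report passage as the bottom mass divided by the input mass. Report recovery as the sum of the top and bottom masses divided by the input mass. Give the final bottom-to-top concentration ratio too, since it shows how close the compartments came to equilibrium.

On your next run, incubate some input solution in a low-binding tube alongside the chips. That will help you distinguish losses on the device from loss of detectable protein during incubation. Summarize replicate chips with their mean and spread.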